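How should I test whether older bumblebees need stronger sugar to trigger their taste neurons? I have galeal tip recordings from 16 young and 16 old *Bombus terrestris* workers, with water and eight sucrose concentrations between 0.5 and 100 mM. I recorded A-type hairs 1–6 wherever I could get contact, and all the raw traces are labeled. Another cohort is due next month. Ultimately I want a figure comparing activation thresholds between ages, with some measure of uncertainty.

Restrict both age groups to hairs 1–3, counted from the tip, before estimating anything. Hairs 4–6 are more active in plain water, and sorting has not separated that activity from the main sugar neuron's.

You cannot simply adjust it away. Nonstimulating sugars switch off water firing above about 10 mM. If sucrose does too, subtracting the blank removes spikes that are no longer there, potentially almost the whole water response. An additive position term also assumes a constant background. Both can raise the threshold, whereas ignoring the blank can lower it. An age difference in water firing, or in which hairs you reached, could then pass for altered sugar sensitivity.

1. Check the water traces at all six positions, since evidence for this pattern is slim and covers one subspecies. Settle the positions before inspecting sucrose responses.
2. In the new cohort, record hairs 1–3 in every bee. Present demineralized water and then sucrose, leaving at least three minutes between contacts. Run a pilot lactose series to see how any residual background changes.
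3. Count from 0.1 to 1.1 seconds after the contact artifact.
4. Assign spikes by timing, as shape is unreliable. Keep isolated spikes and bursts with 5–10 ms intervals. A doublet under 2.5 ms includes another neuron's spike, so discard that extra one.
5. Keeping hairs separate, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` for each age. Make concentration a factor, and use residual checks to choose the error distribution.
6. Find each group's lowest concentration significantly above water after multiplicity correction, and plot it with the next step down.
7. For uncertainty, resample whole bees within ages and recalculate both thresholds and their ratio. Expect coarse intervals, because estimates can only land on tested concentrations.

Your conclusion will apply to these hairs, and may not match what the bees detect behaviorally.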